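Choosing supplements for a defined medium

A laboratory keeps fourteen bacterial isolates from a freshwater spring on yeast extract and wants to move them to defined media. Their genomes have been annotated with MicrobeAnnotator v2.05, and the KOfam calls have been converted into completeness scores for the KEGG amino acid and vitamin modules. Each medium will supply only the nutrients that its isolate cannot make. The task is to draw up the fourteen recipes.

Correct the scores before writing any recipe, because a falsely complete pathway could lead you to omit an essential nutrient. Some KOfam profiles have no bit score threshold, and this annotator accepts every match to them, however poor.

Find the KEGG Orthologs (KOs) with no numeric threshold in your KOfam release's metadata and delete them from all fourteen lists. If a biosynthetic step needs one, score its profile against the sequences that built it and readmit only hits reaching the lowest score. Failing that, label the module unassessed and supply the nutrient.

For the remaining profiles, keep hits that meet their thresholds. Strict thresholds also miss divergent enzymes, so return to the unfiltered search results for each unannotated protein. Gather hits with an e-value of at most 1e-5 and at least half the threshold score, and assign a KO only when they all agree.

Recompute completeness from each protein's accepted hit with the lowest e-value, then choose supplements. A recovered enzyme may act on a related substrate, so confirm each omission by testing growth.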